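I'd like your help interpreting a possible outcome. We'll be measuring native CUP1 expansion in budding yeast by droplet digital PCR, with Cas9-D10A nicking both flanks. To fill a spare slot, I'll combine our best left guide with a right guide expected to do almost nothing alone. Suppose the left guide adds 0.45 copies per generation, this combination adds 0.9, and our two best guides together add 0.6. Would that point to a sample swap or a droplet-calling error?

Treat that combination as your leading candidate, and confirm it beside the two best guides. Those numbers would be no reason in themselves to suspect a mistake. At native CUP1, a nearly inactive guide can roughly double a strong partner's effect, while two strong guides can yield less than their sum. This happens in the cells, so droplet counting will see it just as qPCR does.

Use fresh triplicate cultures of your finished strain for both pairs, each guide separately and a non-targeting control. Add a moderate right guide, alone and paired, if you have one, since such pairs can be faster still. Induce for three days, measure CUP1 against a single-copy reference before and after, and divide the gain by the generations grown.

The result would speak for that particular pair. It wouldn't show that gentler nicking is responsible, because the right guides also differ in sequence and position. If the combination again adds the most copies per generation, adopt it with both guides exactly as they are.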